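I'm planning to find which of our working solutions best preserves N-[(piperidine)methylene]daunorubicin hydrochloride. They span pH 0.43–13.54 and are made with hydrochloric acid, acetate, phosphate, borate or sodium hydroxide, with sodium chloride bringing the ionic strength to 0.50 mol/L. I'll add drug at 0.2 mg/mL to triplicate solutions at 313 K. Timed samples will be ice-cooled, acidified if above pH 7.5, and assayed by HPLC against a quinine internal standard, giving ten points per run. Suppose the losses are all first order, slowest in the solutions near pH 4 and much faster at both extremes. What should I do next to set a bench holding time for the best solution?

If a holding time from this work later failed despite clean first-order plots and a steady internal standard, the cause would have to be something those checks cannot see.

One candidate is catalysis by acetate, phosphate or borate, which would preserve first-order behaviour while raising the rate constants. It could shift the apparent pH minimum, and would matter if the aim were an intrinsic pH–rate profile or a prediction for another buffer. Here the comparison is between the actual working solutions, so any catalysis is properly part of each solution's performance. It cannot mislead as long as the chosen recipe stays the same.

Another is continued degradation between sampling and injection, which quinine would not reveal. This is most plausible for the extreme solutions, but a similar loss in every sample mainly changes the intercept. Near pH 4, where decay is already slowest, a short wait on ice should be negligible beside the incubation at 313 K.

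The last is the transfer from 40 °C to the bench. For a rough activation energy of 60 to 100 kJ/mol, degradation at 25 °C would be about three to seven times slower. Using the 313 K rate directly should therefore be conservative, although one temperature cannot establish the exact margin.

The solution near pH 4 with the lowest rate constant is the right choice. The next step is to set an acceptable loss and calculate a provisional limit, using 0.051/k for 5% or 0.105/k for 10%, with the upper confidence limit of k. That exact solution, at 0.2 mg/mL, should then be held at the warmest expected bench temperature in its usual container and lighting, since anthracyclines are light sensitive. Assays against fresh standards should extend beyond the intended period, and the holding time is the longest interval for which the lower confidence limit on remaining drug meets the specification.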